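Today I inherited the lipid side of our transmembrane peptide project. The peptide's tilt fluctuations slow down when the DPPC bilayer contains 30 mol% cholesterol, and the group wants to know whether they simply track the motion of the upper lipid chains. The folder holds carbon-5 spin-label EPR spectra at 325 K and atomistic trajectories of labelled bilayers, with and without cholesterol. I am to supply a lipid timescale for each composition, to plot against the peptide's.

The usual approach would be to take the label's change in correlation time as the lipids' change, but that could manufacture the very relationship we are testing. In simulated fluid DPPC, a carbon-5 nitroxide slows by about a factor of two with cholesterol, whereas the native segment gains a lot of order and keeps roughly its original time.

Could I estimate the time from the order instead? A cone model with one diffusion coefficient would tell me that the chains get faster, since they have less room to explore. Diffusion can slow enough to erase that effect. So I need order and time as independent results for the host.

1. I'll construct matching unit axes, u. The host's is the cross product of its two C–H bonds at sn-2 carbon 5, and the probe's is the cross product of its two N–C bonds. A lone C–H vector would answer a different question.
2. I'll evaluate C(t) = ⟨P2(u(0)·u(t))⟩, where P2(x) = (3x² − 1)/2, pooling molecules and time origins.
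3. I'll fit (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S² and record both S and wτ1 + (1 − w)τ2. A tail that is still falling means I need longer trajectories.
4. I'll compare probe with host in each bilayer at 325 K. Similar S values won't imply similar times, and a conversion factor from pure DPPC won't transfer to the mixture.
5. I'll calculate spectra from the runs, add probes until the line shapes converge, and overlay the measured ones. For the host times, I'll ask for NMR relaxation data.

That last check matters because my expectation comes from a single lipid, force field and cholesterol fraction, and other labs get mixed results. I also won't claim to know why the label slows. Hydrogen bonding to cholesterol is a candidate, but ordinary lipids form those bonds too.

If the host time stays flat, the peptide isn't simply tracking this segment's relaxation, and I'll examine chain order next.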